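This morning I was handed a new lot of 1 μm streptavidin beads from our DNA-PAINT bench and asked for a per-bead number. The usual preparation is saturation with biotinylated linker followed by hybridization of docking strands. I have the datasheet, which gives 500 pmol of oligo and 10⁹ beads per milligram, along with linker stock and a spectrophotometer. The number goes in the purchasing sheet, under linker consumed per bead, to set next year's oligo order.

I will use the datasheet capacity as a starting estimate and confirm it with an ordinary bulk depletion assay.

These beads do give me a moment's pause. When the question is how many docking sites imagers can use, this preparation can fall about a thousandfold short of nominal capacity, at least for the one product examined. For a binding model, I would count events over whole beads and invert a kinetic simulation. But this number is for purchasing. Linker that sticks to a bead is consumed whether or not an imager ever visits that spot, so accessibility does not enter. Event counting does not measure total loading and could make me order far too little.

My steps are these.

1. I convert the specification. Multiplying 500 pmol by Avogadro's number gives 3 × 10¹⁴ molecules per milligram, or about 3 × 10⁵ per bead.
2. I wash three 1 mg portions of beads in binding buffer to remove storage additives, and take off the liquid.
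3. I add 200 μL of 5 μM linker to each. That is 1,000 pmol, twice the stated capacity. I also prepare linker without beads as a reference, and beads without linker as a blank.
4. I mix for the time in our usual protocol, pellet the beads, and collect the clear supernatants.
5. I wash the beads and keep the washes, since loosely held linker should not count as bound.
6. I read absorbance at 260 nm, subtract the matching blanks, and convert to amounts using the linker's extinction coefficient and each volume.
7. I subtract the linker in the supernatant and washes from the reference amount, convert to molecules, divide by 10⁹ beads, and average the replicates.

I will enter that value as total linker bound per bead. For the order, I will scale it by next year's bead use and add the excess that our protocol washes away.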